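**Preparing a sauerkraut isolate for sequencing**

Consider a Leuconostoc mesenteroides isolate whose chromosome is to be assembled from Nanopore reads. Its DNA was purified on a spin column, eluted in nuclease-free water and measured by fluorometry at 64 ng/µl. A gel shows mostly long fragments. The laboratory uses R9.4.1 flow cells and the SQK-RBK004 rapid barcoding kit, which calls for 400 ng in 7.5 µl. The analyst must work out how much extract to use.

Most people would begin by dividing the required mass by the concentration, which gives 400 ÷ 64 = 6.25 µl. Before pipetting that amount, it is worth asking what liquid accompanies the DNA into the transposase reaction.

The answer matters when DNA is in Qiagen EZ1 elution buffer. Volumes above 2 µl reportedly impair rapid library preparation, possibly owing to sodium azide, although neither the size nor the cause of the effect is established. Such extracts are held to 2 µl even at the expense of mass, because about 125 ng can still yield a closed chromosome.

This sample was eluted in water, so the whole 7.5 µl is available and the ordinary calculation stands. Combine 6.25 µl of extract with 1.25 µl of nuclease-free water and continue with the full 400 ng. Restricting the volume or adding a bead cleanup would only sacrifice DNA.

Sequence to at least 50× coverage and inspect read lengths as usual. If Flye leaves the chromosome open despite good data, try a second assembler.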